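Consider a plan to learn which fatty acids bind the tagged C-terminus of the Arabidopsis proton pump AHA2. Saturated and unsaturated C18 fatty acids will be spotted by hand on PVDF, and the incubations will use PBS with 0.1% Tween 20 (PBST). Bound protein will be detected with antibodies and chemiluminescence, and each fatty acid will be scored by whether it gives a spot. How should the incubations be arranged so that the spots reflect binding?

The usual approach blocks the membrane and then adds protein for an hour. Its flaw is that real binders can come out faint, erratic or blank.

To see how, follow the signal back. Light comes from antibody, which marks protein retained on lipid. Below saturation, we can write roughly:

signal above background ∝ lipid spotted × fraction accessible × fraction of that occupied by protein.

A spot is seen only when this product exceeds the detection limit. A small accessible fraction can therefore look just like a failure to bind.

Now assume that pre-blocking lowers the accessible fraction. This is the unproven step: blocker may cover the head groups, or the incubation may wash lipid away. In either case, the protein should be present from the moment the membrane meets buffer. Blocker is still needed to control background, so the two must go on together.

The benefit itself does not rest on that assumption. For this protein and unsaturated C18 fatty acids, a combined 1.5-hour step gives clearer, more repeatable spots while negative controls stay blank. The extra time could explain part of the gain, though bench experience suggests that it adds little.

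1. Spot 0.5–1 µL of each fatty acid in 65:35:8 chloroform:methanol:water, at tenfold dilutions from 10 to 0.01 mg/mL. Dry for 30–60 minutes.
2. Provide solvent, nonbinding lipids, an unrelated protein with the same tag, and a known binding pair as controls.
3. Mix the protein at 1–5 µg/mL into fresh 3% BSA in PBST.
4. Immerse the dried membrane directly, and rock for 1.5 hours at room temperature.
5. Wash four times for 10 minutes each in PBST.
6. Apply primary and then HRP-conjugated secondary antibody, each for an hour in blocking buffer at room temperature, repeating the washes after each.
7. Image without saturation. To strengthen weak spots, raise the first term by using more concentrated lipid.

Score the fatty acids from this membrane, and confirm any new interaction by liposome sedimentation or microscale thermophoresis.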